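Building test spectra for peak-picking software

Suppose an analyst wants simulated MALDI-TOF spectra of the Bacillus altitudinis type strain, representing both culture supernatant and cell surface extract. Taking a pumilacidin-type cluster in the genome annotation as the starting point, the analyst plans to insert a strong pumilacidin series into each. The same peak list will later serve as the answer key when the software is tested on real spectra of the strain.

A cluster makes pumilacidin only a candidate. The related B. pumilus type strain, DSM 27, has the genes yet displays no pumilacidin peaks. The B. altitudinis strain may or may not display them, so a key derived from its genome could penalise software for reading a spectrum correctly.

Base the simulation on measurements:

1. Cultivate the exact strain and a proven pumilacidin producer in Landy medium at 30°C, harvesting at 24 and 72 hours.
2. Keep each supernatant. Extract a loopful of cells by vortexing for 15 minutes in 50 μl of 50% acetonitrile containing 0.1% trifluoroacetic acid, and pellet them.
3. Acquire positive reflector spectra at m/z 400–3500 using cyano-hydroxycinnamic acid, and establish identities by fragmentation.
4. Model the fractions separately. Pumilacidins appear chiefly in surface extracts and only faintly in supernatants, where bacillibactin (m/z 883.4, 905.4 and 921.4) is common regardless of lipopeptide production.

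Enter pumilacidin in the type strain's key only if its own spectra support it. Otherwise, model the pumilacidin test case on the producer, under the producer's name.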